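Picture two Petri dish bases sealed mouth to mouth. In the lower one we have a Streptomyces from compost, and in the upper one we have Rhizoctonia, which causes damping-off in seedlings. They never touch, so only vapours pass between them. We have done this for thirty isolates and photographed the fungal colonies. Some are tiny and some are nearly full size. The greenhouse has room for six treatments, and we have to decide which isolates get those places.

You will be tempted by the six tiniest colonies. But what happens when the vapour is gone? A tiny colony may carry on growing, and a broad one may have died as the vapour built up. Your photograph cannot tell you. You have to give the fungus a chance to grow again.

So let us build the experiment around that. Take at least two Rhizoctonia strains, because what is lethal to one may barely harm another, and make three or more assemblies per pairing. Put some fungus over sterile medium and some over a non-antagonistic isolate, since any breathing neighbour changes the air. Our candidates are filamentous, so put the fungus over itself as well. Those are your baselines.

Before the fungus over sterile medium reaches the edge, call its diameter C and the treated diameter T. Inhibition is 100 × (C − T)/C. Write down any paling, which can signal lysis and may appear late.

Now comes the step that can change your whole shortlist. From every assembly, including the unimpressive ones and the controls, punch a plug of the same size from the same part of the colony. Put it on fresh agar in clean air. When the untreated plugs have grown out well, measure growth beyond each plug, divide by the untreated value and multiply by 100. That is vitality. Around 100, the fungus was only held back. At zero, it is probably dead. Check that your replicates agree, and look at what grew, because stray Streptomyces could keep a living plug suppressed.

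List both numbers for each strain. First take isolates that stop or nearly stop regrowth of one strain and beat the inhibition baselines on the rest. Then add other killers and your best reversible inhibitors. There is no validated way to weight the two scores. Identify your choices and check their safety, remembering that some Streptomyces cause plant disease.

Send both types to the greenhouse, ideally into naturally infested soil, because we do not know that killers protect better. And remember that an isolate which works by inducing plant defences is invisible in these dishes.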